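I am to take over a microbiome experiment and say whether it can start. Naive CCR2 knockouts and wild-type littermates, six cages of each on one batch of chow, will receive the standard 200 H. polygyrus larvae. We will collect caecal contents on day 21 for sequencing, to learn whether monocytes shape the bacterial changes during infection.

All the data come from one late harvest, and one strain has to get through tissue damage with an incomplete inflammatory response. A challenge that is routine for normal animals can remove such a group, or leave only its hardiest members.

Here the damage is larval exit from the gut wall. Unvaccinated CCR2 knockouts can die with intestinal haemorrhage on days 7–9 at this dose, for reasons still untested. Vaccinated ones survive and clear the worms, but mine are naive. I might have nothing to sequence, or mistake the peculiar flora of survivors for a genotype effect.

It isn't ready, since I don't know our colony's risk. I will pilot a few knockouts with agreed humane endpoints, logging survival, weight, pallor and faecal blood over days 6–10. If any succumb, I will harvest both genotypes on days 5–6, and keep day 21 only if a lower dose for everyone passes its own pilot.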